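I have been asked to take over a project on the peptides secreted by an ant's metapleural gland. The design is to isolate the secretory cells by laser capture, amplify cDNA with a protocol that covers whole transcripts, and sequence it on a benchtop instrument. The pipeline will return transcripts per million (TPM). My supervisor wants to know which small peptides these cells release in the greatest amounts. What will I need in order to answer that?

Laser capture gives me cleaner cells, but TPM still pools reads from the entire transcript. If a long 3′ untranslated region (UTR) is covered much more deeply than the coding sequence, the gene can come out near the top with hardly any peptide to show for it. I know that two related venom genes in *Tetramorium bicarinatum* behave this way. They are oddities even in that species, and I have no frequency for this gland, so I need to look.

My first job is to open the alignments for every front-runner and make sure that the annotated ends are right. Then I'll divide the mean depth over its 3′ UTR by the mean depth over its coding sequence.

That number needs a reference, especially as small, amplified samples often favour 3′ ends. I'll take well-expressed transcripts from the same library, matched for full length and UTR length, and work out their ratios too. If my candidate is evenly covered, TPM stands. If the matched transcripts slope just as much, I have library bias to sort out first. If my candidate is far steeper, I'll check for wrongly assigned reads.

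Assuming that the excess holds up, I'll total the aligned bases inside each candidate's coding sequence, divide by its length, and rank the whole set again. My supervisor gets both columns. I suspect that TPM would be exaggerating the coding RNA, but plentiful RNA captured badly would look the same in this check. So I can't assume that the second column is closer to the peptide amounts.

That means I should arrange to collect secretion now. Wherever the columns disagree, I'll use mass spectrometry, and an important peptide missed in an untargeted run will get a calibrated, targeted assay. Any gene riding on its UTR stays off my list of main products until I have measured the peptide.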